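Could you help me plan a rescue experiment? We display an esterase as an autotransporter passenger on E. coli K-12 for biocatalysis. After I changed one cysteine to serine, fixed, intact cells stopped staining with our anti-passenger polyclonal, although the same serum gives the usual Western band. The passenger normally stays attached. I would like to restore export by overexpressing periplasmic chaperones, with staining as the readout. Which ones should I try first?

A serum can recognize a denatured passenger perfectly and miss it entirely on fixed cells. One substitution can be enough, apparently by changing the fold, even when export and function persist. Nobody knows how common this is, so establish that there is something to rescue before choosing chaperones.

1. Incubate intact, unfixed cells at 10^9/mL with 20 µg/mL proteinase K at 37°C. Find a time at which the parent passenger disappears but a protease-sensitive periplasmic marker remains. Stop digestion and compare treated and untreated mutant on a Western with your serum.
2. Put triple FLAG near the passenger's C terminus, away from the substitution, in both constructs. Verify unchanged expression, then co-stain for tag and passenger with untagged and export-defective controls.

If the mutant is shaved off or shows surface FLAG, preferably both, it is already exported. Skip the screen and measure esterase activity.

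Pursue rescue only if it is protected until permeabilization, lacks surface FLAG and is not released. Resolve any conflicting results first, and score rescue by shaving or FLAG, since your serum could miss a success.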